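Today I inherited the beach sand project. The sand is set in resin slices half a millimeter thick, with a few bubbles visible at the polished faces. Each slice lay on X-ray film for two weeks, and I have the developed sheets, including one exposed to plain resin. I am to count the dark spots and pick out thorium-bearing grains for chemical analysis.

Long-lived grains emit at a steady rate, whereas discharge artifacts tend to rise or fade. That would give me a way to screen spots in a high-voltage gas detector, where surface bubbles in slices this thick can imitate grains. But these exposures were on film, with no applied field to make the bubbles discharge. I can proceed normally. I will set my threshold against the blank and local background, count the spots above it, and align film and slice to select grains for elemental mapping. My total will cover detectable grains only.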